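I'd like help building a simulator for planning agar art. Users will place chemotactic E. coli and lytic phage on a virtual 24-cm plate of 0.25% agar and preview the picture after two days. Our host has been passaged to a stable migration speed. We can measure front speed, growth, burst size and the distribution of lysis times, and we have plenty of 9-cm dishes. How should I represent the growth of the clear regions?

Faster mutants often spoil such patterns, but your passaging has already dealt with the main source of that trouble.

What makes this hard is that the picture helps to steer its own development. When motion changes a guiding field and that field redirects the motion, a rule that describes the first few hours can fail badly later. A simulator has to preserve both the feedback and its timing.

On your plates, lysis leaves attractant behind, and the bacteria on either side swing toward it. A rule learned from small dishes would preview broad, straight rays. The real picture would be closer to a petal with a thread at its tip, because the flanks reunite and carry a narrow infection onward.

Use reaction-diffusion-advection equations with nutrient and attractant as separate fields, since combining them gives falsely straight borders. Represent infection as a chain of about 1/CV² stages, taking the coefficient of variation from your lysis times. A single exponential stage makes the gap keep opening. Let infected cells swim and consume without dividing. With nutrient R and growth half-saturation constant K, set f = R/(R+K), then use lysis rate ηf and burst size 1+βf, where η and β set the well-fed values. This keeps clearing from spreading too fast behind the front.

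Fit chemotactic strength and diffusion to front speed, and compare successive outlines with a 48-hour run on a full-sized plate under oil. Then test a different arrangement of spots without adjusting any parameters.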